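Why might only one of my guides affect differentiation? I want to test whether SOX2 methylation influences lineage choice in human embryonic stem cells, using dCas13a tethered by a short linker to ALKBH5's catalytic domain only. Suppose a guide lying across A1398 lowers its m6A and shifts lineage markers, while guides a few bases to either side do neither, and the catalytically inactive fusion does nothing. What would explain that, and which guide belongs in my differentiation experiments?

Best answer: That editing pattern is known for this construct at this site. Covering guides can demethylate where flanking ones fail, despite the enzyme's liking for single-stranded RNA. Catalysis is required, so mere masking isn't the explanation.

Why flanking guides fail is unresolved. The isolated domain may grip RNA too weakly, or those guides may simply bind poorly. Check their binding by RIP-qPCR before claiming a narrow editing window.

Their unchanged markers say nothing about the mark's role, because the mark remained. Run differentiation with the covering guide, keeping the inactive fusion as your control.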